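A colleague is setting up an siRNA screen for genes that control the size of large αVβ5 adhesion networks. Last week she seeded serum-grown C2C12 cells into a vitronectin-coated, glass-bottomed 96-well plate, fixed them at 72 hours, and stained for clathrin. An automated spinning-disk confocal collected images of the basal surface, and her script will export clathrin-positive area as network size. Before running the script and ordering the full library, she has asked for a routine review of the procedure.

**Review:** The coating should change first. Even control wells may lack large networks at 72 hours, since these need about ten days on vitronectin. Thin fibrillar collagen I should supply them within three days. She should spread cold, neutralized collagen in each well, gel it at 37 °C for 30 minutes, and add cells without letting it dry. The timing rests on limited evidence, so one trial plate should carry both coatings. Her script should define networks by αV together with stonin1 and export plaque area separately, since clathrin misses most of each network.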